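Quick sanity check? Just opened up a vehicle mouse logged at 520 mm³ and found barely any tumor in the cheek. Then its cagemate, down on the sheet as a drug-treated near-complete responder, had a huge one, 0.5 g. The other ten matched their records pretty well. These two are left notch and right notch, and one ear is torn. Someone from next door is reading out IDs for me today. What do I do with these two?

Most likely the two were swapped, since they're cagemates with opposite notches, one ear is torn, and each matches the other's record. Your helper may be reading left and right from the opposite viewpoint, or the tear may have obscured a notch.

Before anything is discarded, photograph both heads with ears and tumors visible, and keep the carcasses separately with an ear or tail sample. Label the tissues with neutral IDs, such as A and B, and process them as usual. Record the ID as called and what you found, without overwriting anything.

Then have someone who knows your marking scheme read the ears blind, and ask your helper to show you which side they call left. Compare today's body weights and any tail marks with the last records. Check the caliper history too. Smooth curves suggest a mix-up just today, while a sudden crossover suggests an earlier one, possibly affecting dosing. Save plasma if you still can, as drug levels may settle who was treated.

If evidence independent of tumor size confirms the swap, correct the IDs with a dated note. Otherwise, or if dosing was crossed, exclude both from the main analysis, report why, and show whether including them changes the result. Don't reassign them on tumor size alone, because that's the outcome you're testing.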